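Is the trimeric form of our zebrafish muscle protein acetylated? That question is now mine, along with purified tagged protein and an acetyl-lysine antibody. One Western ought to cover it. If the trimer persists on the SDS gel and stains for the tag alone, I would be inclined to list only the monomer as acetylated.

That would be premature. Fly Fused hides SUMO and a phosphosite in its SDS-resistant dimer. Acetylation on my protein may or may not behave similarly, so I need to look at separated subunits. I'll gel-purify the trimer away from existing monomer and try what dissociates Fused: 4 to 8 days in 2× SDS loading buffer at −18°C. Equal untreated and treated samples must show trimer and monomer, respectively, by tag. Stronger acetyl signal relative to tag afterwards would indicate concealment. I'm setting aside the week before listing anything.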